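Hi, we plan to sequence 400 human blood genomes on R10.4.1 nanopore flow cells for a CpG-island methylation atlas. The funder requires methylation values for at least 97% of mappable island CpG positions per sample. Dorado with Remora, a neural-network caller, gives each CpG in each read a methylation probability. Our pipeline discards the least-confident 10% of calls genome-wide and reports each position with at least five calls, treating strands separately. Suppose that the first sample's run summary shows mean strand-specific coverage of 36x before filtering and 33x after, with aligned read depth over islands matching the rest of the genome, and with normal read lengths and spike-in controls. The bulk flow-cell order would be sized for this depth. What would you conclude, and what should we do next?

A mean of 33 against a minimum of five looks comfortable, but the funder will be counting individual island positions. For one of those to count, reads must cover it on that strand, and at least five of their calls must survive the filter. I need to see which of those steps the summary supports.

Could GC-rich islands be short of reads? Their aligned depth matches the genome, so I can drop that. Normal read lengths and spike-ins argue against a poor library or a generally failing caller. Random sampling around 33 would almost never leave fewer than five.

But are the discarded calls random? The fall from 36 to 33 is roughly what removing a tenth must produce, wherever the losses land, so it tells me nothing about islands. I know that the pore senses several bases at once, and that the caller's confidence depends on the surrounding sequence. In islands, neighbouring CpGs contribute to the same signal. A difficult context could therefore score poorly in nearly every read, leaving a position with full aligned depth and almost no calls. With strands treated separately, the opposite strand cannot rescue it, and good overall spike-in accuracy would not reveal it.

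Is there room for that to matter? A position must lose nearly nine calls in ten, which is severe. Yet islands hold roughly 7% of human CpGs, so 3% of them is about 0.2% of all positions. Erasing those completely would take only a fiftieth of the discarded calls. I can't say it has happened, but it is a credible risk, and extra depth would be an inefficient cure.

I'm sure the summary does not yet establish compliance, so I would hold the order while we use this sample's existing data to count the fraction of mappable island positions with five retained calls per strand, before and after filtering. If the filtered figure comfortably clears 97%, we order. If only the unfiltered one does, we revise the filter, confirming that the rescued calls are accurate enough, before sizing the purchase.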